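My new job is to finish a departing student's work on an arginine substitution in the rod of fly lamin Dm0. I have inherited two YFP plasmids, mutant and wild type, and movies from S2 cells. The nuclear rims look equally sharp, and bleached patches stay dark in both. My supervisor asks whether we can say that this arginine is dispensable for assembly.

First I will block farnesylation in both plasmids by turning the CaaX cysteine into serine. The lipid anchor could explain both the sharp rim and the lasting dark patch, even with poor polymerization. Then I will image and bleach all four proteins at similar expression, comparing mutant with wild type within each background and compartment. If only the unanchored mutant is more mobile or cytoplasmic than its control, the anchor was probably compensating. The precedent is slim, but until I have checked, I can only report no detected difference while anchored.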